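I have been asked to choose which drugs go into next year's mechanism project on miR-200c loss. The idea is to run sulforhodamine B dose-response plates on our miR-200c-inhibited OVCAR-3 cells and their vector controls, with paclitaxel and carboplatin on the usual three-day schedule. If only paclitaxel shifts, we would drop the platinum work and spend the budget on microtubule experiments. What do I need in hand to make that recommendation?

Carboplatin resistance in these cells is invisible at 72 hours and greater than tenfold at 120 hours. Paclitaxel resistance shows by 72. So the proposed schedule would hand me a convincing but false story about paclitaxel specificity, and I would cancel the platinum work because of it.

I therefore need five-day carboplatin plates next to the three-day ones, in independent repeats. I'll pick a density at which untreated cells are still multiplying on day five, take the dilutions lower so that I bracket the late IC50, and fix a baseline plate as the drug goes on.

For each duration, I'll scale each line to its own drug-free wells and calculate IC50(inhibited)/IC50(vector) with a confidence interval. Since money rides on this, I also want the growth-corrected curves: GR = 2^[log(T/T0)/log(U/T0)] − 1, with T treated, U untreated and T0 baseline.

The budget decision will wait for those curves. If correction closes the day-five gap, I'll propose looking at growth differences first. If the gap holds, I'll recommend funding work on both drugs.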